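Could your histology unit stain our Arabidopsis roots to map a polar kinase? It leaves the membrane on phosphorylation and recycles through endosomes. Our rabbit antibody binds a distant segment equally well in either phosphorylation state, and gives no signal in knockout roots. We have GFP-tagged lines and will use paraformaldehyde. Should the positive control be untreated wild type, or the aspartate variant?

Off-target binding, the usual concern with a rabbit antibody, is answered by your blank knockout.

A protein that changes state as it changes place can catch us out if the probe sees only one state. With phosphosite antibodies, the plentiful wild-type membrane pool may not stain, probably because the phosphorylated molecules are transient and internal until trapped. A recognised aspartate mimic can then be the better membrane control, as its epitope is permanent.

All of that depends on the antibody distinguishing the two states, and yours doesn't. Like GFP, it reports total kinase, so it should be brightest where the protein is most plentiful.

Please send untreated wild type as the positive and the knockout as the negative. We will process them together, and accept the run if wild-type membranes stain along with GFP and the knockout stays blank.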